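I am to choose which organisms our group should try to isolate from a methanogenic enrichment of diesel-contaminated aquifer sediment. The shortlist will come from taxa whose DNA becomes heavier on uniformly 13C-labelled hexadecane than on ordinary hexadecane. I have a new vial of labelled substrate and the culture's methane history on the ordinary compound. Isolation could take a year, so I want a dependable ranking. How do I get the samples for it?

My ranking only means something if the two gradients represent the same stage of growth. I am tempted to pick a day from the old methane history, but that describes a different reagent. Enrichments of this kind can degrade 13C-hexadecane many weeks late. If mine does, I could miss a real degrader simply because it had not yet made much labelled DNA.

I cannot dismiss this on the grounds that carbon isotope effects are usually small. The delay might come from the isotope or from something in the preparation, and I cannot predict whether my vial and culture will show it.

So I will split one inoculum into labelled, unlabelled and substrate-free sets, with three bottles each plus extra labelled ones. I will sample every headspace weekly, deduct the substrate-free methane and watch each curve. I should also warn the group that this may take additional months.

I will take active bottles as each set enters exponential growth, together if they keep pace and separately if they do not. Only those phase-matched gradients will go into my shortlist.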